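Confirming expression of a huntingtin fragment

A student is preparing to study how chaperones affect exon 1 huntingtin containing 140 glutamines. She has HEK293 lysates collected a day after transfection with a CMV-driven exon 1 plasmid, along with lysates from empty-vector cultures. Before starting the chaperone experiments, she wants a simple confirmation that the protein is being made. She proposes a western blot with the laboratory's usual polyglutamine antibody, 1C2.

The choice depends on abundance. When this fragment is made at endogenous levels, as in knock-in brain, 1C2 can miss it, and mEM48 on nitrocellulose is the safer combination. A CMV-driven plasmid supplies far more protein, so the student's routine blot is appropriate.

She should load equal amounts of both lysates, probe with 1C2, and image the entire membrane, since expanded fragments run well above their calculated mass. Antibody performance is not uniform between laboratories, and her check is a clear band found only in cells given the huntingtin plasmid.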